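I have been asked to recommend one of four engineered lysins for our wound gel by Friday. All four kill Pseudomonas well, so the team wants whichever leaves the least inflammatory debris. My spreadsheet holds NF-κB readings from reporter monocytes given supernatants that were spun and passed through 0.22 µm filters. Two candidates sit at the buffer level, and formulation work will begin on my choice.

I can't rank these yet. Filtering can erase a lysate's signal, perhaps by trapping lysin-bound clumps, so my quietest candidates might simply clump most. That effect is thinly documented, so I'll check all four. I'll make fresh lysates at fully lethal doses, neutralize the enzyme in a 100 µL aliquot, plate it, and require no growth overnight at 37°C. Then I'll assay each lysate unfiltered beside its own filtrate. Wherever the filtrate reads lower, the unfiltered value goes into my ranking.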